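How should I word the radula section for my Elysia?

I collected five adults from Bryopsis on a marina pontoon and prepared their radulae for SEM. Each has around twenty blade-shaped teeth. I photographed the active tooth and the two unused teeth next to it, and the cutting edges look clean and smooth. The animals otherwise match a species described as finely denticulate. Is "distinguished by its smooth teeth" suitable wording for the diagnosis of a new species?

Not yet. One Elysia radula can carry both smooth and denticulate teeth, and an old descending tooth can have denticles when the active tooth has none. Three neighbours out of twenty could miss them.

Put the stubs back in the SEM, with each radula on its side. Take an overview and number the teeth both ways from the active tooth. Then photograph the whole edge of every accessible, fully formed tooth in both limbs. Above all, go right through the descending limb, even if you expect it to be worn.

Record each tooth's position, damage and state. Tilt before accepting an edge as smooth, and mark hidden, dirty or broken edges unscorable. Report denticulate teeth out of scorable teeth for each limb of each animal.

If both states appear, write "smooth or finely denticulate within one radula" and illustrate both. That character alone could not then separate your species. How common such mixtures are is unknown, so check all five adults. Also compare tooth tips, pericardium, dorsal sinuses, reproductive anatomy and DNA.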